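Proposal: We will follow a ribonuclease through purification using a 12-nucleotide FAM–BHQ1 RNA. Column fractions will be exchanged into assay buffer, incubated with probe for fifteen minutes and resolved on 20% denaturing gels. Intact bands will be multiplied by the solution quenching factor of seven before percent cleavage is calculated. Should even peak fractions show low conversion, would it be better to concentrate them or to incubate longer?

Review: Inhibition by elution salt would be most people's concern, but your buffer exchange deals with that.

I am more interested in the constant that is measured under one set of conditions and applied under another. Such a constant assumes that nothing relevant has changed, and any change gets blamed on the sample. Neuroscientists meet this when norms from an older calcium indicator make healthy mice look impaired, because a faster indicator gives smaller peaks, probably in part through less build-up between spikes.

Your inherited norm is the darkness of intact probe in solution. If the probe is brighter in the gel, you will overcount surviving substrate and may discard good fractions. BHQ1 can in fact lose most of its quenching on these gels, probably because it is chemically modified, leaving product only about 1.7 times as bright as intact probe. Your calculation would then turn 50% conversion into about 20%.

Before trying either option, load equal amounts of untreated and completely digested probe. Call the digested-to-untreated band ratio f, and recalculate conversion from product and substrate signals as P/(P + f × S). Check that the denominator stays constant across equally loaded lanes. Change the reaction only if conversion is still low with your measured f.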